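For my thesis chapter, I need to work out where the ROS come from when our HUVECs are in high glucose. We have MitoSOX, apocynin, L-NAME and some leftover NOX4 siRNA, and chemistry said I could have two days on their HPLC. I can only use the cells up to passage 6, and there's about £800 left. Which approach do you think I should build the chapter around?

I'd build it around HPLC measurement of superoxide-specific products, with NOX4 knockdown and L-NAME to test the sources. MitoSOX fluorescence alone mixes specific and nonspecific oxidation products, which HPLC separates.

1. Expand and freeze early-passage cells now. Compare 5.5 and 25 mM glucose for about 48 hours, with a mannitol osmotic control, in three or four independent experiments.
2. Buy dihydroethidium, Amplex Red, catalase, MitoTEMPO and any missing control siRNA or primers, getting quotes first.
3. Confirm knockdown by qPCR and pilot the glucose response with Amplex Red, with and without catalase. NOX4 mainly releases peroxide, so HPLC alone could miss it.
4. Load separate dishes with 1 µM MitoSOX or 10 µM dihydroethidium for 20 to 30 minutes. Include antimycin A as a positive control, and store pellets dark at minus 80°C.
5. Use the first HPLC day for standards and separation, and the second for roughly 20 to 30 priority samples. Arrange the hydroxylated standards with chemistry beforehand.

A MitoTEMPO-sensitive rise in the mitochondrial product supports mitochondria, a fall in superoxide with 1 mM L-NAME suggests uncoupled eNOS, and siRNA-sensitive peroxide implicates NOX4. Skip apocynin, which acts mainly as an antioxidant in endothelial cells.

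If the HPLC fails, centre the chapter on Amplex Red with the same interventions, keeping MitoSOX imaging as supporting evidence.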